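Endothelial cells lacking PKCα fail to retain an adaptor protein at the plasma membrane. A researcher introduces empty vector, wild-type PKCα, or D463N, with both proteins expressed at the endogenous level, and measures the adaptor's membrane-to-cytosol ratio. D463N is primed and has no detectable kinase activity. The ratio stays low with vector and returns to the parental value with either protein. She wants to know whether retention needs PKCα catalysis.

Rescue occurs only when a protein supplies everything the process needs. Failure is therefore ambiguous, since an inactive mutant may also lack a necessary conformation. D463N, with ATP binding weakened over 1,000-fold, would then need comparison with the more wild-type-like D463H, including affinity measurements.

Here, however, D463N restores the parental ratio at endogenous expression. Whatever it has lost was unnecessary, so conclude as usual that retention does not need PKCα catalysis in these cells. No second mutant is required. These alleles give mixed results across laboratories, so repeat the rescue before generalizing to other cells.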